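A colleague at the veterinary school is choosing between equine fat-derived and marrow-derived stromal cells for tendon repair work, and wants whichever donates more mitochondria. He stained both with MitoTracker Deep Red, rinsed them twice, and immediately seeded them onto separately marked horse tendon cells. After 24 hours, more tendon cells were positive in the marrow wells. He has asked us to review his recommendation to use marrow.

Cells loaded with MitoTracker go on releasing it after they have been rinsed, and nearby cells take it into their own mitochondria. His ranking may therefore reflect which donor sheds more dye. The existing data cannot separate that from donation. He should repeat the work with a day between staining and mixing, as follows for each T75 flask.

1. Stain the attached donors with 100 nM MitoTracker Deep Red in 10 mL complete medium for 20 minutes at 37°C.
2. Rinse well with PBS, followed by five washes of 10 mL growth medium.
3. Add 12 mL dye-free medium and incubate for 24 hours, or at least overnight. This is the decisive change, and its timing should stay fixed across runs.
4. Remove the medium, rinse with PBS, trypsinize, neutralize and spin down.
5. Wash each pellet twice with 10 mL medium.
6. Count the cells and combine them with marked tendon cells, initially at 1:1.

The interval comes from microscopy with one dye and a few human cell types, so it needs checking in horse cells on his own instrument. He should try rests of 1, 6, 16 and 24 hours for both sources, suspending each preparation over tendon cells in a 0.4 µm insert for the entire assay. Sampling the last rinse would miss later release.

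Background is the percentage positive beneath the insert minus the percentage with unstained donors. A suitable rest brings this close to zero, leaves median fluorescence unshifted, and keeps donor mitochondria bright, which matters because fast division dilutes the label. The insert control belongs in every subsequent run.

Dye could still pass through direct contacts. He should seek distinct labeled mitochondria inside recipients in confocal stacks and follow their movement by time-lapse. An evenly stained network suggests leakage. Before choosing a source, he should confirm the ranking with a mitochondrially targeted fluorescent protein.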